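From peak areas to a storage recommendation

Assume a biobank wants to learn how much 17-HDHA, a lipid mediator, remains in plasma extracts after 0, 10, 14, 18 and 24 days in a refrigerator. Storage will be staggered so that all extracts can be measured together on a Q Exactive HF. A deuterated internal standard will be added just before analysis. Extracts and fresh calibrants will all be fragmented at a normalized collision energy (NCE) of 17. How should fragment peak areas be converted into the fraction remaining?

A fragment's peak area is proportional, within the linear range, to the analyte's concentration multiplied by the fragment's yield at the energy used. Write this as A = k × c × f(E), where k describes instrument response. The internal standard likewise gives A′ = k′ × c′ × f′(E).

Dividing one by the other gives R = A/A′ = m × c, with m = k × f(E) / [k′ × c′ × f′(E)].

The shape of f matters when spectra must be predicted across energies. Lipid mediators on a Q Exactive HF often hold nearly constant ion proportions below about NCE 18, so such work has to locate that level region and use measurements within it.

Here E is 17 for every extract and calibrant. Both yields are therefore constants, and calibration measures m directly, whether or not 17 lies in a level region.

Fit R against calibrant concentration, allowing an intercept b for background, and calculate c = (R − b)/m. Keep NCE 17, and report each stored extract's concentration divided by the day-zero concentration.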